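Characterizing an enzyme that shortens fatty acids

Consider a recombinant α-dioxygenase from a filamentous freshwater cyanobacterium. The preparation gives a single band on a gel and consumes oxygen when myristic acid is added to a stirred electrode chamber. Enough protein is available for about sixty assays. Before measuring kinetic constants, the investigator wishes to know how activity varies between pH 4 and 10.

The natural first choice is a universal buffer, since a constant recipe appears to leave pH as the only variable. However, it also carries any inhibitory ingredient into every assay. For α-dioxygenases, phosphate and some sulfonate Good's buffers are such ingredients. Rates in a mixture may be an order of magnitude too low, and because inhibition can depend on protonation, even a normalized profile may have the wrong shape.

**Choose separate buffers.** This decision matters most. Set aside phosphate, PIPES, HEPES and MOPS, and regard MES and TAPS as unproven. Make the following 0.2 M stocks, adjusting them at the working temperature, for use at 0.1 M.

| Range | Amount in 100 mL | Adjust with |
|---|---|---|
| pH 4–6 | Anhydrous sodium acetate, 1.64 g | HCl |
| pH 7–9 | Tris base, 2.42 g | HCl |
| pH 9–10 | Glycine, 1.50 g | NaOH |

**Define a standard assay.** Record the initial rate at 25 °C in pH 7 Tris containing 2 mM myristic acid and 1% (v/v) Triton X-100. The detergent increases activity considerably and belongs in every run.

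**Measure with overlap.** Work through the range, assaying pH 9 in both Tris and glycine. To qualify another buffer, add graded amounts to the standard assay at constant pH and ionic strength. Discard it if activity falls progressively by more than experimental error.

**Monitor the pH.** Take readings before and after each reaction. Acetate at 6 and Tris at 7 are weak buffers, although normally adequate with only about 0.25 mM oxygen to consume. Neither is dependable at 6.5.

**Interpret each series separately.** A step between buffers at one pH is a buffer effect and must remain visible. A narrow optimum requires confirmation in a different buffer, while low rates in acid may partly reflect undissolved substrate.

These precautions derive from a handful of enzymes, and the inhibition is unexplained. Each new homologue therefore needs its own comparisons. A mixture may be used once it reproduces the single-buffer rates throughout the range.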